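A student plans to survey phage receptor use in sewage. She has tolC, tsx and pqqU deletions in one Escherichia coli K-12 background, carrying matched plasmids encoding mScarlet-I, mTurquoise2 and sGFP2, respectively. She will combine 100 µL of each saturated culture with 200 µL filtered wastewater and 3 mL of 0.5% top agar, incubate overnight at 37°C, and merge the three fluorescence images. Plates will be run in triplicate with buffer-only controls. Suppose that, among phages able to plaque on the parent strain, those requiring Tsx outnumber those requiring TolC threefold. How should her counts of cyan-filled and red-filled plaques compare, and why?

Let's follow one phage into the mixed lawn. If it needs Tsx, it kills the red and green strains, while the cyan tsx deletion survives and fills the plaque. If it needs TolC, the red strain survives. If it needs none of the three proteins, we get a dark plaque.

Could colour instead reflect the tags or unequal growth? Those would affect the whole lawn, whereas a filled plaque requires two colours to disappear locally while the third persists. With one background and matched plasmids, the deletion is much the likeliest cause. Losing TolC can also lower OmpF, so a few OmpF phages might give reddish plaques, but partial susceptibility should usually deplete red too.

We might also worry that sewage detergents inhibit the efflux-deficient tolC strain. However, the sample is diluted about seventeenfold in the overlay and further into the bottom agar, and the buffer plates would expose a weakened red lawn.

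Both phage classes can infect about two thirds of the cells, so neither has a built-in counting advantage. We should expect roughly three cyan-filled plaques for every red-filled one, because each plaque takes the colour of the strain lacking the required receptor.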